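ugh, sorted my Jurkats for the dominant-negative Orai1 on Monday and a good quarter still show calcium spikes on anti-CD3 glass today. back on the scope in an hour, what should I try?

My bet is that the spikes are store release, which dominant-negative Orai1 leaves intact, or come from dim expressers.

1. Image the tag before recording. If the spiking cells are dim or negative, analyze by expression today and re-sort more tightly later.
2. Run one coverslip in calcium-free buffer with 0.5 mM EGTA, switching just before plating. Similar early spikes that fade indicate store release, while sustained spiking only in calcium suggests residual entry.
3. Finish that run with 1 µM thapsigargin for ten minutes, then switch to 2 mM calcium without EGTA. Little rise compared with control Jurkats means strong inhibition, but entry too small to detect might still sustain spikes. That's uncertain in Jurkats, so if bright cells keep spiking, see whether 5 µM gadolinium stops them (in HEPES saline without phosphate or EGTA).

If time is tight, prioritize the calcium-free run with its add-back and keep the same field, so you can match each cell's spikes, tag and entry.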